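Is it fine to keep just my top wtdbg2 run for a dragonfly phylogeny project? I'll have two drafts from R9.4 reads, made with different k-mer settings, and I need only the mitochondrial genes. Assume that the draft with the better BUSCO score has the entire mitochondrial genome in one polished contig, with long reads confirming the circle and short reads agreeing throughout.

The usual first move is to take the top run, and here that's right. Discarding a run can cost you when you want a whole nuclear genome: in an aphid, ordinary and homopolymer-compressed seeds can recover different genes and joins, making a merge worth testing. Your entire target, however, already sits in one complete, validated contig. Any nuclear sequence in the other draft adds nothing to your mitochondrial alignment. Keep the top run, annotate that contig and build your tree.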